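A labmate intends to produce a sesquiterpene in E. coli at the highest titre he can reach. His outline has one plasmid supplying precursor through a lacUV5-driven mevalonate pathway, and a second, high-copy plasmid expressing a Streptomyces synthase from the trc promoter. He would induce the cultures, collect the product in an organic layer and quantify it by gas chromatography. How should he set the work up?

The upstream half of the outline is sound, but trc should be his control and T7 his first choice. On this pathway, the Streptomyces synthases for epi-isozizaene and pentalenene yield roughly threefold more from a T7 package than from trc in pTrc99a, even though the trc plasmid is high-copy. The likely reason is that trc provides too little enzyme to keep up with farnesyl diphosphate. Early mevalonate enzymes can also rise with T7, however, so precursor supply may account for the improvement.

Vector, cloning sites and possibly host differ along with the promoter, so he should reproduce the working arrangement before altering any part of it.

1. Place the synthase gene under T7 in pBbE7a, a high-copy ColE1 vector.
2. Choose a host that has T7 RNA polymerase, such as DH1(DE3).
3. Introduce the lacUV5 mevalonate pathway on a medium-copy p15A plasmid.
4. Make a control with the synthase in pTrc99a, using that same host and upstream plasmid.
5. Grow both strains at 37°C in EZ rich medium containing 10 g/L glucose.
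6. At an OD600 near 0.6, induce with 0.5 mM IPTG.
7. Continue at 30°C for 72 hours under 20% decane, then quantify the product in the decane.

The control matters because some enzymes, such as chamomile α-isocomene synthase, gain little, and bacterial or plant origin is no safe guide to which will.

If he also wants to locate the limiting step, he should match the backbone and ribosome-binding site between constructs and measure soluble synthase and pathway enzymes. More synthase and more product with unchanged pathway enzymes would point to a synthase limit. A rise in those enzymes would leave both explanations open.

Under the FPP-responsive gadE promoter, the synthase plasmid would matter less and trc would be a reasonable start. Since his pathway uses lacUV5, he should begin with the T7 package and adopt it if it beats the control.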